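**Testing calcium regulation of a transporter in liposomes**

In anionic liposomes in salt-free buffer, chelating calcium without replacing it can abolish transport, and adding calcium can restore activity even when the protein lacks its calcium-sensing domain. The usual comparison of EGTA with calcium can therefore make an unregulated transporter look calcium-dependent.

This happens with aspartate self-exchange by human citrin. The apparent activation reflects a cation requirement that magnesium also meets, and does not come from the sensor domain. The liposomes may become unstable without cations to counter their negative headgroups. Alternatively, cations may help intact vesicles stick to the assay filter, or screen charge that repels the substrate. The same precautions apply either way.

Include magnesium with and without calcium. This gives full transport without calcium and removes the false activation. Reconstitute with 5 mM EGTA and 3 mM MgCl₂, and assay in 20 mM HEPES, pH 7.4, with 5 mM EGTA and about 1.5 mM free magnesium, comparing no added calcium with 1 mM free calcium (about 6 mM total). That magnesium level is a starting point, and the amount required isn't established. Match free magnesium and pH between conditions, allowing for binding to EGTA.

One workable way to remove residual calcium is to treat buffers with Chelex 100 (3 g/L) before adding magnesium, incubate the protein with 50 mM each of EGTA and EDTA for 30 minutes, and desalt into detergent buffer containing 5 mM EGTA. This does not itself prevent the artefact.

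Run a construct lacking the sensor domain in both conditions, bearing in mind that truncation can reduce activity. If it also responds, that response does not need the sensor. Include a folded calcium-site mutant too, since full activity argues against magnesium simply substituting at that site.

Whenever calcium is the only divalent cation, removing it also changes total divalent cation, which confounds the comparison. Complete loss of transport shouldn't be assumed with added salt or neutral lipids, but include magnesium by default in similar assays.

If magnesium is a substrate, cofactor or blocker, check whether you need it. Split one liposome batch into EGTA alone, EGTA with excess calcium, EGTA with 1–2 mM free magnesium, and EGTA with both. Full transport in EGTA alone means your assay is unaffected.

The usual comparison is sound when both buffers already contain millimolar magnesium and a response to micromolar calcium disappears in an active sensor mutant. Comparing variants at one fixed millimolar calcium concentration needs no replacement cation.

If magnesium restores transport and removes the calcium response, do not claim regulation. If calcium still stimulates, try more magnesium, and claim regulation through the sensor only if the response persists and an active sensor-free construct lacks it.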